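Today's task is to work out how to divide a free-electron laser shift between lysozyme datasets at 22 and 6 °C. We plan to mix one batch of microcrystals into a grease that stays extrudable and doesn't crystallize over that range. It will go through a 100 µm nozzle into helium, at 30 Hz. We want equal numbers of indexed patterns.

Only the outlet is being held constant here, while the temperature of the paste passing through it changes. Once outside, a paste takes whatever width its flow and breakup allow, and a thicker column holds more particles along a line of sight. If our grease thickens like that in the cold, an even split would leave the warm set short.

There's a reason to suspect it. A lipidic cubic phase that stays cubic on cooling can come out broader and pile into lumps under the pulses, probably because it's too stiff to break off readily. Its hits can roughly double, yielding more indexed frames despite a reduced indexed share. Grease is a different material, so I can't borrow that factor or assume any gain.

I'll open the shift with a short pilot at each temperature, filming with the beam on and averaging dozens of widths. If grease behaves similarly, I should see a wider cold stream, more hits and more overlapping lattices. Whatever appears, I'll divide the remaining time in inverse proportion to each temperature's indexed frames per collected frame.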